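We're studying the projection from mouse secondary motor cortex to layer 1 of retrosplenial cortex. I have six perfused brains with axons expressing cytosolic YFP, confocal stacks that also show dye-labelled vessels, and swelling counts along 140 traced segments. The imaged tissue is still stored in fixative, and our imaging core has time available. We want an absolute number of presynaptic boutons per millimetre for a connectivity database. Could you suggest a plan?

An absolute number needs calibration by electron microscopy (EM). YFP reveals volume, so your counts may include mitochondrial or hollow swellings while omitting synapses on the shaft. Neither a second scorer nor a size cutoff reliably fixes that.

On cortical axons, a third or so of swellings may lack synapses, whereas in some thalamic preparations nearly all have them. Evidence is limited and varies by lab, and it isn't known whether pathway or method is responsible, so check your own axons.

1. Divide swelling count N by axon length L to get raw varicosity density.
2. Acquire volume EM of tissue you have already imaged, spanning at least 40–50 µm in each dimension.
3. Fit an affine registration between the datasets using vessel branch points.
4. Place a 5 µm box at a labelled axon's predicted position. Trace the EM axons crossing it, dropping any that stray more than 5 µm from the fluorescent path. Usually one survives after about 40 µm, though parallel bundles will probably take longer.
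5. Confirm the match against independently marked swelling positions, then use these as landmarks for neighbouring axons.
6. Check your optical tracings against EM, because mistakes can be common even with only about 1% labelling.
7. Inspect every optically marked swelling on the matched axons for synaptic specializations. The synaptic fraction is p.
8. Search the intervening shafts. The fraction of all presynaptic sites detected optically is s.
9. Report p × N / (s × L). Propagate uncertainty in both fractions, and resample axons or mice for sampling error.

If EM falls through, submit raw varicosity density with a labelled sensitivity range. State your assumed limits, pairing low p with high s for the bottom and high p with low s for the top. Don't presume the errors cancel, or reuse a calibration unchecked after changing pathway, fixation or scoring.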